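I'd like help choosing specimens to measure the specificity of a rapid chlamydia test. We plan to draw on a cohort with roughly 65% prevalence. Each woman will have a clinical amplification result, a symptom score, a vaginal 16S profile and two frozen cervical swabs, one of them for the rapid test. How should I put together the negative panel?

You'll be judging one test by another, on different swabs, where true negatives are the minority. In that arrangement the reference's misses accumulate in the negative panel, and any that the newcomer catches are scored against it.

Assuming 95% clinical sensitivity, about one in twelve of your amplification-negative women would be infected, probably with low or unevenly distributed burdens. Your specificity estimate could come out too low.

Look through the 16S data first, using a database that recognises C. trachomatis. With infection this common, chlamydial reads in test-negative women may mostly be real, although the diagnostic needs far fewer organisms. Extract those women's spare swabs separately and run replicate specific qPCR, with blanks and women negative by both methods as background checks. Reclassify confirmed cases as infected before anyone sees the rapid results, and give specificity for both the corrected panel and the original one.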